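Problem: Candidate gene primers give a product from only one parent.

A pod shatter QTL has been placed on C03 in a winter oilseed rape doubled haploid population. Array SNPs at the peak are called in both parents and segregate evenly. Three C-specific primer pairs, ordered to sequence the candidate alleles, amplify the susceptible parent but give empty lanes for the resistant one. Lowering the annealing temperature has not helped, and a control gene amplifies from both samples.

Possible cause: The resistant parent lacks the target, perhaps because an extra copy of the corresponding A segment has taken its place. Good peak SNPs do not rule this out. Their probes may register the homoeologue as a second allele and still map the trait correctly, while the call-rate filter throws away the markers that expose the gap. More C-specific primers would only give more empty lanes.

What to do: Begin with the two inexpensive checks, which matter most.

1. Reopen the raw array export and arrange it by coordinate. Look for a run of no-calls shared by the resistant parent and the same half of the population. A few working SNPs may sit inside it. Classify lines by presence of the run and compare their shatter scores.

2. Switch to primers matching both homoeologues on either side of bases that differ between them. Sanger sequence the band from each parent. Superimposed peaks at those bases show A and C together. Pure A peaks point to missing C.

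3. Obtain about tenfold long-read coverage and map it, without secondary alignments, to a contiguous assembly, ideally of the susceptible parent. Calculate regional depth divided by chromosome average. Expect about zero for lost C, with A near two after replacement or one after plain deletion.

4. Pinpoint the borders in reads that cross between subgenomes, using their 15-mers after dropping shared ones. Amplify and sequence both junctions. Adopt one for genotyping once it performs correctly on known heterozygotes.

5. Record each gene removed, duplicated or broken, and search the sequence for unannotated homoeologues. Examine each copy's sequence and expression separately, as summed expression may even increase. Assigning causality requires functional testing.

If the checks are negative: Scattered no-calls suggest poor DNA or probe mismatches. Where neighbours and depth are normal, redesign the primers and resume allele comparison. How often good markers hide a replacement is unknown, and the cross-hybridisation has not been tested directly.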